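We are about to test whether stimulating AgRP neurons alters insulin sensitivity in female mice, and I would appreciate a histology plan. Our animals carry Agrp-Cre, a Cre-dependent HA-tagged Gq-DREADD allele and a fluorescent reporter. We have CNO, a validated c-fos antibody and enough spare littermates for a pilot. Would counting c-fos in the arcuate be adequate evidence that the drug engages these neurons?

Yes, it would. The time to distrust c-fos in AgRP neurons is when the designer receptor signals through Gs, which can raise phosphorylated CREB and food intake while leaving c-fos apparently unchanged. Your allele encodes a Gq receptor. That pathway depolarizes these neurons and induces c-fos strongly, so follow the standard plan.

1. Accustom the females to handling and leave food available beforehand, because fasting activates AgRP neurons.
2. Early in the light phase, inject CNO at 1 mg/kg intraperitoneally or saline. Give CNO to reporter-only littermates too.
3. Perfuse after two hours, then stain for c-fos and confirm receptor expression with anti-HA.
4. On coded, anatomically matched sections, find the percentage of reporter cells with c-fos-positive nuclei. Treat each female as one observation.
5. Take the group difference Δ and between-animal standard deviation σ from your pilot. Enrol about 16(σ/Δ)² + 1 females per group for 80% power at a two-sided 0.05 threshold.

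A clear increase over both controls is good evidence of activation, and you can then begin the insulin tests.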